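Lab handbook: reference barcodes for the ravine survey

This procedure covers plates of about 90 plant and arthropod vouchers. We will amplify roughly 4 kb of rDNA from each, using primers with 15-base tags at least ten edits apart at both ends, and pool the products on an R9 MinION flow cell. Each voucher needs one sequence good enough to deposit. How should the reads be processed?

1. Require both tags, with at most two edits each. Four edits roughly triples the yield but mixes taxa, even with these tags. In plants, mean consensus error can climb from about 0.2% to 2%, probably because foreign reads corrupt the consensus.
2. Keep reads above quality 13 and longer than 3 kb, so that poor reads and fragments do not count as depth.
3. Plan for at least 100 filtered reads per voucher and accept no fewer than 30, since consensus calling needs depth to outvote ordinary errors.
4. Repeatedly subsample a few deep vouchers at several depths and compare with independent references. Accuracy may level off at 50 reads or need several hundred or more.
5. Before using three edits, demultiplex one run at two, three and four. Compare the shares of reads in unused tag pairs or wrong taxa, and consensus error at equal depth. If neither rises at three, take the roughly 70% extra reads.
6. Put thin vouchers on another run, which adds depth without weakening assignment.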